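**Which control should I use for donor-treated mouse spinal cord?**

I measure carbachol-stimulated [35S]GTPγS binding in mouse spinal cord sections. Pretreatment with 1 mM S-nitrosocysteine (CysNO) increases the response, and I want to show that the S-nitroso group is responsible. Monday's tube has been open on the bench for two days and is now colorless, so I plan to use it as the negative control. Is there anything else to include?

**Best answer:** Treat Monday's tube as a separate treatment with unknown activity. Fading shows that the donor is gone, but its decomposition products remain. CysNO aged in light and air can nearly abolish receptor-stimulated binding in brain sections, even where fresh donor enhances it. That evidence is qualitative and the responsible species is unknown, so check your own tissue.

Run untreated, pH-matched vehicle, fresh-donor and aged-donor sections, each with and without agonist. Calculate percent of control as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Test several receptors, including one that fresh donor barely affects, with adenosine A1 as a candidate. If the aged stock suppresses them all, it is disqualified. If it matches both controls, you can use it.

For specificity, add 1 mM dithiothreitol during radioligand labeling and see whether the fresh-donor effect disappears. Repeat with fresh S-nitrosoglutathione, and compare with nitroprusside and 8-bromo-cGMP. A reversible effect confined to S-nitrosothiols supports S-nitrosylation, although S-thiolation remains possible.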